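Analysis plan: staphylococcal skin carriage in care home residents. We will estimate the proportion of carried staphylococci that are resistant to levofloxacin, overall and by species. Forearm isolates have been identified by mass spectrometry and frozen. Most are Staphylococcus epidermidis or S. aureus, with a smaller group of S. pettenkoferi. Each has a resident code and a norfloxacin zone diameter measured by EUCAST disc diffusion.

Counting every zone of at least 17 mm as non-resistant could understate resistance in S. pettenkoferi. Its zones centre on about 36 mm, so a levofloxacin-resistant isolate can shrink to 22–25 mm and still pass.

1. We will keep one isolate per resident per species and plot each species' zones separately.
2. We will measure levofloxacin minimum inhibitory concentrations (MICs) for all S. pettenkoferi with zones below 30 mm, leaving them unclassified meanwhile.
3. Following EUCAST version 15, MICs above 1 mg/L will count as resistant. Disagreements with the disc will be checked by a second MIC method, and confirmed resistance will stand.
4. Because the 30 mm trigger is unvalidated and rests on little evidence, we will also test this species' larger-zone isolates, plot zone against MIC, and reset the trigger near the main cluster's lower edge.
5. We will report prevalence and the screen's miss rate (resistant isolates passing divided by all resistant isolates), with confidence intervals.

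Well-validated species such as S. aureus will retain the standard interpretation.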